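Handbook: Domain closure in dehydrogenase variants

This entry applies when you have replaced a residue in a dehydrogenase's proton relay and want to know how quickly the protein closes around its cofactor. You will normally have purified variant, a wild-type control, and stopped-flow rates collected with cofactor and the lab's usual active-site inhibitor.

1. Select chemically different ligands to trap the closed complex, including one that is already ionized. A relay mutation can slow deprotonation after the trap binds. That step is first-order, so excess trap cannot accelerate it, and the plateau then underestimates closure.
2. Follow tryptophan quenching (excitation 295 nm, emission 320–340 nm), because the signal must respond to closure.
3. Mix enzyme with cofactor A plus trap L, varying both. Treat wild type identically to isolate the mutation's effect.
4. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), and compare k_lim and k_lim/K_A with wild type. This is the deciding comparison. A step before trapping has the same constants with every trap, so a loss confined to one implicates its chemistry.
5. Globally fit the fastest trap's progress curves by numerical integration, with a fluorescence factor for each enzyme species, because k_lim alone does not give closing and reopening constants.
6. Label the constants as model-dependent, since they assume binding after closure and even the fastest trap may partly limit the rate. If the traps agree, keep the usual assay.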